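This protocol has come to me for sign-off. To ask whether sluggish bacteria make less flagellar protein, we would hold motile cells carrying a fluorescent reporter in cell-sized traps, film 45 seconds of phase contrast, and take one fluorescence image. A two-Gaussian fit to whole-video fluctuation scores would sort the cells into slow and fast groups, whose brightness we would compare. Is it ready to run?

Everything downstream rests on group labels, and each label comes from collapsing a stretch of behaviour into one value. When behaviour flips back and forth, a group defined that way collects temporary visitors along with its permanent members. Any real property of the permanent members is then diluted.

In tight traps, swimmers go through extended quiet periods between bouts of vigorous motion. Our slow group would therefore be too large, padded with capable cells. If those have ordinary reporter levels, they could hide a real deficit in the consistently slow ones, and we might wrongly dismiss the link with flagellar protein. I can't approve the sorting step yet.

I'll extend the videos to several minutes and follow each cell's amplitude, using the standard deviation in a sliding 5-second window over that of an empty trap. Provided the pooled values show two modes, I'll set the threshold where the weighted Gaussians intersect. Cells will be labelled persistently slow, switching or persistently fast by their share of windows below it, with 0.9 and 0.1 as trial boundaries. I'll also run nonmotile controls under the same flow, to see how many persistently slow cells are indistinguishable from them. Then we can compare fluorescence across the three groups.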